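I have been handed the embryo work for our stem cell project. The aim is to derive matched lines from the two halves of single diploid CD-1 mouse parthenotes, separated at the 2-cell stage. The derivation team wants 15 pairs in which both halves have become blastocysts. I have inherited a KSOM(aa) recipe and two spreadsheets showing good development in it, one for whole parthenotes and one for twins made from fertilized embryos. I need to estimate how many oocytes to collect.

It is tempting to combine the spreadsheets, but neither describes my embryos. KSOM(aa) can support parthenotes, and support splitting, yet largely fail when the two come together. Seeing both cells survive separation would not warn me.

So the medium comes before the number. I will start with SAGE 1-Step and try Global beside it, both being commercial single-step human IVF media. Each gets about 25 split parthenotes from the same activations, with whole parthenotes as controls. I will split within five hours of cleavage, culture the halves singly for 72 hours, and record whether each pair gives two, one or no blastocysts.

Then I can collect 15/(a × s × q × r) oocytes. Here a is the fraction becoming diploid 2-cell embryos, s is pair survival after splitting, q is the fraction of pairs giving two blastocysts, and r is pair recovery at handover. I will use a lower confidence bound for q.

The warning rests on one laboratory's B6C3F1 work. CD-1 might differ, and only my own split parthenotes can tell me.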